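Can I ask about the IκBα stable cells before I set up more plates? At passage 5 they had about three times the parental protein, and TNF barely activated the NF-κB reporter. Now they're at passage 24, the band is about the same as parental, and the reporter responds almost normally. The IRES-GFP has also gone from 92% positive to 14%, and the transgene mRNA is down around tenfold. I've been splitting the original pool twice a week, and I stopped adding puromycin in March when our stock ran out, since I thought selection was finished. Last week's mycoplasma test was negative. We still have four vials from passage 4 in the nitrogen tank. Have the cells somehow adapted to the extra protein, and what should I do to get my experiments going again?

Your pool has most likely lost transgene expression, so thaw a passage 4 vial and restart under puromycin. Adaptation wouldn't explain GFP and transgene mRNA falling along with the protein. Pools contain cells with very different expression levels, and because blocking NF-κB often costs cells growth or survival, low expressers can take over once selection stops. Promoter silencing is the other likely contributor. Genomic qPCR for the transgene in early and late cells would distinguish them, with fewer copies indicating outgrowth and unchanged copies suggesting silencing, but the fix is the same.

Get fresh puromycin before thawing just one vial. Let the cells recover for 24 to 48 hours, then select at your original concentration, alongside parental cells to confirm that the new stock kills. Expand and freeze about ten vials within two or three passages. Before setting up plates, confirm that GFP is around 90%, IκBα is about threefold parental, and the TNF response is blocked.

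From then on, maintain them in puromycin at half to full selection strength, leaving it out of assay plates, and treat your empty-vector control the same way. Check GFP every week or two, and return to a fresh vial after about ten passages or if it falls below roughly 80%. That check matters even with selection, especially if resistance runs from a separate promoter, because cells can stay resistant while silencing IκBα.

If the early cells also drift quickly, sort for GFP, or move to doxycycline-inducible IκBα so that there is little disadvantage during routine growth. I'd only sort the remaining 14% from passage 24 if the frozen vials fail.

Finally, look back over your experiments since March, and repeat any important ones that lack a GFP or western check from the same period, since a weak effect may simply reflect fewer expressing cells.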